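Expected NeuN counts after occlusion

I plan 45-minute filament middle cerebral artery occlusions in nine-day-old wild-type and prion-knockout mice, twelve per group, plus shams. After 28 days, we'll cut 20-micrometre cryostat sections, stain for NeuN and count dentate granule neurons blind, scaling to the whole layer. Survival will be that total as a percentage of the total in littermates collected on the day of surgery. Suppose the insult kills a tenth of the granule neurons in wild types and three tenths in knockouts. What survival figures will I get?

Your NeuN antibody labels mature neurons whenever they were born, and that matters at this age. At nine days, the dentate granule layer is still being built, and many cells already present are too immature to stain well. Over the next four weeks, birth and maturation could roughly double or triple the NeuN-positive total. Adding just 11% would erase the wild-type loss, so normal growth will overwhelm it, even without injury-induced neurogenesis.

Sectioning also splits nuclei and inflates profile counts, but that affects both ages and is small by comparison.

You will therefore get figures well above 100%, rather than 90% and 70%. As a rough illustration, if shams reach 250% of baseline and neuron addition is unaffected, wild types will read 240% and knockouts 220%. If later growth falls in proportion to the injury, they will read 225% and 175%. Any genotype effect on neurogenesis will shift the gap further.

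Use same-genotype shams collected at day 28 as the denominator, and call the result a net neuron deficit. To measure survival itself, label a cohort with EdU several days before surgery and compare labelled neurons with those in shams, alongside an early cell-death stain.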